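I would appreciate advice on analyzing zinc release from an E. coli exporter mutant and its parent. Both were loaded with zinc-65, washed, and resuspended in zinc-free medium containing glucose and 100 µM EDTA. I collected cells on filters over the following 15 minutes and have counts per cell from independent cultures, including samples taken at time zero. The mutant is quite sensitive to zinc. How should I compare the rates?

Zinc sensitivity matters when you chase with unlabeled zinc near the inhibitory concentration, since the cells can become overloaded and lose tracer more slowly. Your resuspension medium supplies no zinc, so that overload cannot occur, and you can use the standard analysis.

Fit each culture's counts to C(t) = C0 × exp(−kt), and take k × C0 as the initial rate of label loss. Check that the fitted C0 agrees with your time-zero measurement. Then compare k and the retained fraction between mutant and parent, reporting them as release into EDTA medium.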